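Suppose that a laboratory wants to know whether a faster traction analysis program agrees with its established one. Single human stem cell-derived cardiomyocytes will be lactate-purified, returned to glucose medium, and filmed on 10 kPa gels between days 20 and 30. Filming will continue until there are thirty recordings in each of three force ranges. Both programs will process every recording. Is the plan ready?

Uneven bead density might seem a threat, but both programs will face exactly the same beads.

The feeding schedule invites more thought, because conditions that favour cells early can fail them over a longer stay. Restoring glucose can give stronger cardiomyocytes at day 20 that subsequently fade and die sooner than cells left in lactate, particularly on stiff gels. Reports are mixed, so anyone studying force against age should compare both media through day 40.

To mislead, though, that decline must enter the comparison being made. Here each recording is compared with itself. A weakened cell supplies identical images to both programs, and the quotas ensure that weak and strong contractions are both represented. Run the plan in glucose as written, and report the paired differences within each force range.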